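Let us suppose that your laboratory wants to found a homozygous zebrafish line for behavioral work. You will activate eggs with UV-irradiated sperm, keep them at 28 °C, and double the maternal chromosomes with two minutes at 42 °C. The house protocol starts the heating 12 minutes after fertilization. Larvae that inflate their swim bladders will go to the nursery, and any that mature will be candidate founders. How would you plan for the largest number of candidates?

Look first at when the heat goes on. The zygote has a short spell of greater tolerance at 18 minutes, roughly as the pronuclei finish fusing. Take the gynogenetic diploids that appear normal at one day. About three in five will inflate a swim bladder if you shocked at 18 minutes, and about two in five if you shocked at 12.

Now notice that I began with embryos that already looked normal. If fewer eggs reach that point, the advantage could vanish, and whether it survives a count per egg is something you must find out. Nor should you bank on those larvae reaching adulthood any more often than larvae from a 12-minute shock.

So fertilize several clutches in vitro and deal each out evenly to starts at 12, 16, 18, 20, 22 and 24 minutes. Count diploids with swim bladders per egg treated, and, because you need founders, rear the groups separately and count adults too. Change to 18 minutes or a close neighbor if it comes out ahead per egg. If it doesn't, keep the house protocol.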